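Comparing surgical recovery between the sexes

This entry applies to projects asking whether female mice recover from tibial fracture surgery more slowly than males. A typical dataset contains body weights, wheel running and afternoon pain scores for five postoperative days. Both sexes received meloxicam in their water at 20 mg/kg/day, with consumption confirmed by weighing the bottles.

A quick comparison could mistake drug toxicity or lapsed analgesia for slower recovery.

1. Calculate 0.5^(hours since lights-on ÷ 2.3), using meloxicam's 2.3-hour half-life, because mice drink mainly overnight. Roughly 16% remains after six hours, so afternoon pain relief is uncertain. Check late-day plasma.
2. Examine gut histology and any treated, unoperated controls, because this regimen can injure the gut and sickens females particularly.
3. Arrange another drug or route with the veterinarian, such as carprofen confirmed for this surgery, before claiming a sex difference, because these records cannot separate recovery from drug effects.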